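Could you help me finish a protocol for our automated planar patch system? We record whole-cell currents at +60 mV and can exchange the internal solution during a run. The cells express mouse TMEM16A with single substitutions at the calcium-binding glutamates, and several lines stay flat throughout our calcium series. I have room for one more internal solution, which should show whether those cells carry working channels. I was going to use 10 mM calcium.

Make that last internal solution 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, and flush out all chelator and fluoride beforehand. Your control needs the activator that the substitutions disturb least. Although wildtype is about a thousand times less sensitive to cadmium than to calcium, millimolar cadmium can open mutants that ignore 10 mM calcium or strontium, without any engineered cysteine. A response indicates working channels with impaired calcium activation, while silence settles nothing. This approach comes from excised patches, so validate your exchange on wildtype and untransfected cells.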